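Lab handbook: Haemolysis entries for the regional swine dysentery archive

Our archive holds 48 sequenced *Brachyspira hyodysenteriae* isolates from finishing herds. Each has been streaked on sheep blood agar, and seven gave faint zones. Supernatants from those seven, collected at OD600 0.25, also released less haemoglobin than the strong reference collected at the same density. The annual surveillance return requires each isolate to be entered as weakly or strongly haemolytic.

A supernatant reading reflects the activity present at the moment of harvest. Some strains become strongly haemolytic only in denser cultures, so they can look weak on agar and at OD600 0.25, yet match the reference at 0.55. The seven candidates therefore need a later harvest.

1. Grow independent cultures of each candidate, the strong reference and a known weak control. **Harvest all of them at OD600 0.25 and 0.55**, within about 0.05, because repeating only the early harvest would reproduce any misleading result. After changing medium or photometer, choose early and later points from pilot growth curves.
2. Test the supernatants on washed sheep erythrocytes. Include sterile broth and detergent to define background and complete lysis.
3. Convert absorbances to percentage lysis as 100 × (sample − broth)/(detergent − broth). Dilute supernatants if lysis saturates, since saturation hides differences.
4. Compare each candidate with the reference at each density separately, correcting for multiple comparisons. Weigh each gap against the spread of the controls, so that assay scatter does not decide a label.
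5. Enter "weak" only when the isolate is clearly lower at both densities. If it catches up, enter "strong in capacity, density dependent". Without the later reading, enter "unresolved".
6. Check the entries against the core-genome tree. Known European weak isolates largely share a subclade, so retest candidates outside it first, alongside one member. Change entries only on assay evidence, because relabelling by genotype makes associations circular and could conceal an independent origin.
7. Run any association analysis with and without flagged isolates. They can carry variants typical of strong isolates, and one false weak entry can erase a perfectly separating marker. Variants confined to one weak lineage may merely reflect ancestry.

The frequency and mechanism of this behaviour are unknown. Treat 0.55 as a working value and sample later if activity is still rising. These entries do not establish whether an isolate causes disease.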